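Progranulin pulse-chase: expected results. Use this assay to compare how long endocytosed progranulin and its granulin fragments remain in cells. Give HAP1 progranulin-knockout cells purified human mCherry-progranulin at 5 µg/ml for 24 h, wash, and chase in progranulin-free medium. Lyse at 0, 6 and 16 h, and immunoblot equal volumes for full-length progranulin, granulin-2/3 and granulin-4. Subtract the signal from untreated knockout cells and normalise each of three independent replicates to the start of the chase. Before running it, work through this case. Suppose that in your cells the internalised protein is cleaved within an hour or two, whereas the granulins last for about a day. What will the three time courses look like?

I first need to picture the cells at the start of the chase. With cleavage taking an hour or two, the full-length pool represents only the most recent uptake, whereas granulins have accumulated through most of the 24 hours.

Could continued cleavage replenish the granulins enough to hide their decay? The remaining precursor is roughly a tenth of the granulin pool in molar terms, so it can only flatten the early decline slightly. A large surface-bound reservoir could add more, but washing should leave little.

Cell division might also look like loss, since HAP1 cells grow quickly. However, loading equal volumes of identically prepared whole-well lysates tracks the total per well, so growth doesn't dilute the signal.

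I therefore expect full-length progranulin to drop from a comparatively modest starting band to a few percent or less by 6 hours, and to be undetectable at 16 hours. Taking about a day as the half-life, granulin-2/3 and granulin-4 should decline slowly and together, to roughly 85–95% at 6 hours and 60–70% at 16 hours. The assay will show the contrast clearly, although measuring the precursor's half-life would need earlier samples, and a later one would better define the granulins' half-life.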